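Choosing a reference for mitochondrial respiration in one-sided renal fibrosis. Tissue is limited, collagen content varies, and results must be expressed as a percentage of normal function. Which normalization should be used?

Normalize respiration to citrate synthase activity, then express it as a percentage of the mean from matched sham-operated kidneys. Citrate synthase tracks mitochondrial content, is not diluted by collagen, and needs only a few micrograms of protein.

1. Sample the same region in every kidney, using shams matched for age, sex and time since surgery, ideally on each assay day.
2. Freeze an aliquot of each respiration sample and assay citrate synthase in one batch, at 412 nm with DTNB and about 0.1% Triton X-100.
3. Divide each oxygen flux by its citrate synthase activity, divide by the mean sham ratio, and multiply by 100.
4. Also report flux and citrate synthase per milligram of wet tissue, because the ratio alone hides loss of mitochondria.

The opposite kidney is a useful paired comparison, but it undergoes compensatory growth and shares systemic effects, so it cannot define normal. After ureteral obstruction, its respiration can fall too, making the fibrotic side look healthier than it is. Whatever your model, check it against shams for each substrate. Without shams, use matched unoperated animals. If neither is available, label the result "percentage of contralateral".

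Protein is an acceptable denominator for isolated mitochondria of similar purity, but in tissue, both protein and weight are distorted by matrix and infiltrating cells. If you suspect that injury affects citrate synthase itself, check a subset against VDAC or the mitochondrial to nuclear DNA ratio.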